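When you sort astrocytes from adult mouse brain for bulk RNA-seq, including ACSA-2-intermediate events along with the ACSA-2-high cells raises both neuronal and endothelial markers. This happens in papain-dissociated, Percoll-cleared whole brain, even after gating for live singlets negative for CD45, CD11b and O1. Treating every ACSA-2-positive event as an astrocyte therefore gives a less clean profile. The evidence is limited, and the size of the increase isn't established.

It is tempting to dismiss neuronal contamination because adult neurons survive dissociation poorly. But sequencing reads RNA from whatever you collect, and the usual exclusions target immune cells and oligodendrocytes. Check for neuronal RNA however few neurons you expect to survive.

What the intermediate events are is unknown. Their forward and side scatter profile differs from that of the high cells, and they may be other cell types and debris. Alternatively, they could be dim or damaged astrocytes carrying neuronal and vascular RNA. Excluding them lowers the unwanted signal either way, though any cost in lost astrocytes isn't established.

**What to do**

1. Gate live singlets negative for CD45, CD11b and O1. These exclusions still matter, because mature oligodendrocytes stain weakly for ACSA-2 and myeloid Fc receptors can bind the antibody.
2. Draw separate high and intermediate gates, and view each on forward versus side scatter to confirm that their profiles differ.
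3. In a pilot, compare high-only, high-plus-intermediate and unsorted samples for astrocyte, neuronal and endothelial markers, for example by qPCR. Record the yields. If neither sort depletes the contaminant markers well, review the preparation and gates.
4. Collect only the high population, using the same criteria across groups.
5. In the sequencing data, compare log2 transcripts per million for astrocyte markers (Aldh1l1, Slc1a2, Aqp4), neuronal markers (Tubb3, Dcx, Reln) and endothelial markers (Pecam1, Tie1).

Expect high-only sorts to have strong astrocyte markers and very low, but detectable, levels of these neuronal and endothelial markers, even without CD31 exclusion. Dcx and Reln mark only some neurons, so also look at broad markers such as Snap25 and Syt1, whose levels in these sorts aren't established.

If you already included intermediate events, run the same marker check, and confirm changes in neuronal or vascular genes independently before attributing them to astrocytes.

**Limits**

Whether this holds for other ages, other dissociation enzymes or magnetic ACSA-2 selection isn't established, so check the markers there too. For adult whole-brain sorts, collect only ACSA-2-high cells, and confirm that both neuronal and endothelial signals are low.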